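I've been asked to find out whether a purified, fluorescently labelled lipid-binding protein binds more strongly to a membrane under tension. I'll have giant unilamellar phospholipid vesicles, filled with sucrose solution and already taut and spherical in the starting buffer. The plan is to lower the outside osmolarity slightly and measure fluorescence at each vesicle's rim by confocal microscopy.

Can I count on water entry to raise tension? That assumption fails in neutrophil-like cells without WAVE, which reach about twice their volume with no detectable lasting rise in tether force. Other labs' results are mixed, so with cells like those I'd check force and volume against an isotonic sham. Opening folds or weakening attachment to the cortex might explain the flat force, though neither idea has been tested.

But these are bare vesicles, and they start taut. They have no folds to open and no cortex to let go of. A sphere can only gain volume by gaining area, so incoming water has to stretch the bilayer. I don't need tethers to establish that.

I'll keep the dilution small, since a bilayer tolerates only a few percent of stretch, and exclude vesicles that leak or burst. The diluent should match the outside buffer in protein, salt and pH, with only the sugar reduced. I'll image the same vesicles before and promptly after dilution, and treat the swollen state as the higher-tension condition, as planned.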